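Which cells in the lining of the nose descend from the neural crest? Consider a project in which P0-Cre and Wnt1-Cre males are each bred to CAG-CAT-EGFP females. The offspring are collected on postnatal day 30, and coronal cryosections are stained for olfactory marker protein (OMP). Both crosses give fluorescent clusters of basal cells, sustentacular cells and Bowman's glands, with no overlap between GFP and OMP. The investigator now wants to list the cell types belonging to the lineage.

Two drivers read through one reporter share its blind spots. CAG-CAT-EGFP can miss postnatal receptor neurons in both these crosses, whereas P0-Cre with ROSA26-lacZ reveals a subset. Labelled progenitors beneath uniformly blank neurons should therefore prompt the following steps, of which the first three matter most.

1. **Change the reporter.** Breed the same drivers to ROSA26-lacZ, which has a different locus and promoter. Score neurons with it, retaining EGFP for comparison.
2. **Test expression.** Cross each reporter to a germline Cre. At day 30, divide labelled marker-positive cells by all marker-positive cells for each type. A value well below 100% makes negatives in that type uninformative.
3. **Test recombination.** A germline control cannot show that a reporter will recombine later. Before accepting a negative, confirm recombination with a Cre acting at your driver's stage, especially for late or inducible drivers.
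4. **Match detection.** Use antibodies for both reporters, with thresholds from identically processed Cre-negative sections. Tyramide-amplified anti-β-galactosidase is compatible with OMP staining.
5. **Sample widely.** Large blank areas separate the clusters. Give fractions by animal, cell type and reporter.
6. **Investigate disagreement.** Sort the unlabelled neurons and test for the recombined allele by genomic PCR. Its presence indicates failed expression or detection. Its absence does not prove that Cre was never there.
7. **Verify positives.** A label records past Cre activity. Seek agreement between drivers on the validated reporter, look for local Cre expression and ideally trace cells without Cre. Avoid relying on P0-Cre for ensheathing cells, which express P0 themselves.

The olfactory discrepancy is qualitative, rests on one driver and does not implicate every CAG reporter. Promoter silencing is unproven, since detection and recombination efficiency could also explain it. Findings differ among laboratories, so use the paired crosses to establish whether it applies to your colony.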